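Giant lipid vesicles are meant to display a target so that antibody binding can be measured without cells. Yet fragments bearing aromatic groups can bind vesicles that have no target, especially cholesterol-rich ones, probably at exposed greasy sites. An unmodified fragment gives no warning. A support can thus seem inert with one sample and interfere with the next.

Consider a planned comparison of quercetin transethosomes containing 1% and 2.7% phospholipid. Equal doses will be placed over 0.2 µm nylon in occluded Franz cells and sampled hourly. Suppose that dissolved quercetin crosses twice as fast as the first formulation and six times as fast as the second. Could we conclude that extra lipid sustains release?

The apparatus is being vouched for by a sample unlike those under test. Adsorption sums many feeble interactions, so changing the sample can change it greatly. Nylon here corresponds to the bare model surface, drug solution to the unmodified fragment, and the richer formulation to the sticky one. Nylon can cut such a formulation's rate to roughly a third, probably by associating with its vesicles, so the apparently slower product might really be faster.

The conclusion is therefore unsupported, and the sixfold gap cannot validate a membrane that may have created it. Run both formulations and the solution on nylon and on 0.2 µm PTFE wetted for an hour in 50% ethanol, about six times each. Calculate each donor's between-membrane rate ratio with a confidence interval; a ratio that shifts with composition reveals interference. Measure lags and ethanol-extractable drug too, and reject the membrane on which slower release accompanies longer lag and greater retention.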